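Dear Student,

A dark patch can appear on a brain scan taken during EEG recording, probably because of the cables. The software excludes anything too dim to count as brain, and real cortex goes with it. The final map can then suggest that only one hemisphere responded, when part of the other was never tested.

Something similar befalls claudin-23 on a protein blot. In colon cells it can run far above its expected size, probably bound up in stable assemblies, so anyone who keeps only the expected strip of membrane finds nothing. Each procedure decides beforehand what a real signal must look like, and turns exceptions into absences.

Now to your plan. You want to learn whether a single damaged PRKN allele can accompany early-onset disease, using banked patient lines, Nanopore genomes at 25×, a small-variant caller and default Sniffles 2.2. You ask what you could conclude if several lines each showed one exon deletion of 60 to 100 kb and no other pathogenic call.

Your claim would rest on the allele where nothing was reported, which is your silent hemisphere. Sniffles has its own acceptable strip: a deletion over 50 kb must bring central depth below about 0.66 of flanking depth. Heterozygous deletions sit near 0.5, and uneven coverage can carry them over. A correct call on one allele is quite compatible with a larger, missed deletion on the other, so you could present ordinary recessive cases as affected carriers.

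Those genotypes would be undetermined. Please plot binned depth across the gene and a few megabases either side, and rerun with `--long-del-coverage 1.5`. That setting is permissive, so require matching depth and junction reads. Adjusting the rule may not restore everything, because large gains can escape both tuning and realignment. Look for depth ratios near 1.5 or 2, and call a line a carrier only when its remaining exons have normal dosage and no credible second variant emerges.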